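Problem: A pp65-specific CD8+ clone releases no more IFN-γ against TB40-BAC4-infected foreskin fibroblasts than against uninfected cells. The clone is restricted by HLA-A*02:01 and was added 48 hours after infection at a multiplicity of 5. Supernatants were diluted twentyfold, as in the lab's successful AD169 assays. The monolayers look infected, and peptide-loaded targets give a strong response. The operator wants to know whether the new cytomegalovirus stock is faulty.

Explanation: A sound stock can give background in this design, even with IFN-γ added before or after infection. TB40-BAC4 lacks US2, US3 and US6, but it retains US11. AD169 probably stays visible because its abundant pp65 is presented before evasion takes hold, so it cannot tell you what to expect from a clinical-like strain.

What to do:

1. Compare the allotype with the remaining immunoevasin. HLA-A*02:01 is sensitive to US11, whereas HLA-C*07:02 largely resists it.
2. Reassay the test supernatants undiluted, since dilution could hide a weak response. They may still read at background. Dilute only positive controls.
3. Repeat with uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets from one line carrying both allotypes.
4. Test the same infected cells with an HLA-C*07:02-restricted IE-1 clone. HLA-C*07:01 is no substitute. Strengthen this control with 300 U/mL IFN-γ for 72 hours before infection, and wash before co-culture.
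5. For each clone, calculate (infected − uninfected) / (peptide-loaded − uninfected). A pp65 value near zero, with a working peptide control and a positive HLA-C response, points to poor presentation of that epitope and gives no reason to discard the stock.
6. If both clones respond only to peptide, verify infection by IE-1 staining.
7. If you need a pp65 signal, pilot earlier addition without assuming success. Engineered pp65-specific T cells added at infection can respond at 24–48 hours to TB40-infected MRC-5 cells at multiplicities of 0.1–1, and higher-avidity receptors do better. Vary timing, dose and effectors separately with one stock, because any of them could matter.

Limits: Evidence for the loss comes from a narrow set of conditions, and findings elsewhere are mixed, so confirm it in your own cells. It may not extend to other allotypes, other cell types or cross-presentation. The roles of pp65 supply and US11 are inferred, and assigning the loss to US11 would require a matched virus lacking it.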